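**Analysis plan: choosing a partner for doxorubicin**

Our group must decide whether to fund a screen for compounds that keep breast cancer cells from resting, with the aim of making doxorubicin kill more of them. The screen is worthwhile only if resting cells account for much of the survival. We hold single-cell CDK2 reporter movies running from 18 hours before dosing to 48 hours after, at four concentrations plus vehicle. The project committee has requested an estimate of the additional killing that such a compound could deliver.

The customary estimate assigns resting cells the survival of cells that were cycling at dosing. That baseline is flawed because doxorubicin may itself drive many cycling cells into protective quiescence. If four fifths convert and gain full protection, the apparent advantage shrinks fivefold, and we could cancel a useful screen.

We will therefore use complete traces to distinguish already quiescent, converting and persistently cycling lineages, reporting their shares and Kaplan–Meier curves by concentration. With population shares q and c for the first two classes, the projected extra killing is:

q × [S(quiescent) − S(persistent)] + c × [S(converting) − S(persistent)].

This assumes that cells denied quiescence behave like persistent ones. Since early deaths inflate that contrast, we will also classify survivors at a fixed time after most conversions and analyze subsequent deaths, ignoring terminal reporter drops.

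Funding will further require that p21 knockout prevents quiescence and lowers survival more under drug than under vehicle, although p21 has other roles. The supporting evidence comes from nontransformed cells, so we must measure conversion in our line. Lasting benefit will need a regrowth assay.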